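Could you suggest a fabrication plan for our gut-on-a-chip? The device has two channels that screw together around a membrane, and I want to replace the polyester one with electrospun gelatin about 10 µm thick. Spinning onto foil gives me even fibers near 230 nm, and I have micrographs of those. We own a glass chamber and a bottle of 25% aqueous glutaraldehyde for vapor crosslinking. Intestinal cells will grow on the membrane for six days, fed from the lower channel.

Vapor above aqueous glutaraldehyde is very humid, so bare gelatin fibers can swell and merge while they crosslink. Diluting the solution costs stability, and a frame only helps handling. Give the gelatin a thick, temporary underlayer of polyvinylpyrrolidone (PVP) fibers.

Spin about 175 µm of PVP from a 10% w/v solution in ethanol, then spin your 10 µm of gelatin directly onto it. Keep the stack desiccated. In a fume hood, enclose it over 25% glutaraldehyde for 90 minutes at room temperature.

The PVP will collapse into a film. You might expect it to flood the pores, but it appears to absorb moisture while the gelatin keeps its shape and diameter.

Screw the chip together around the dry, brittle stack, with gelatin facing the cell channel. Then immerse it and fill both channels to dissolve the PVP. Quench in 2 M glycine for four hours, wash twice with buffered saline, and equilibrate in medium. Ethanol also dissolves PVP, so keep it away until after clamping.

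The size of the benefit is unknown, so include unbacked gelatin initially and compare micrographs.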